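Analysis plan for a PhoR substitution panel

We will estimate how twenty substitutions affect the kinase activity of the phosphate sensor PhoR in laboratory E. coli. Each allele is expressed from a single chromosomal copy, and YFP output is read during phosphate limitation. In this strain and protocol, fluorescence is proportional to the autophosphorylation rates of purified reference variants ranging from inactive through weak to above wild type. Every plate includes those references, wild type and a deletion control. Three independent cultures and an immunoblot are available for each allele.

Activity will be estimated from the reporter. Normal output is ambiguous when residual kinase activity can drive the full response, and in that situation normal-looking mutants require direct biochemical testing. Here, known weak variants give correspondingly weak signals, and the relationship extends beyond wild type. A substantial loss of activity would therefore be visible, so routine purification of the panel is unnecessary.

For each culture, we will normalize fluorescence to cell density and calculate relative activity as (mutant − deletion control) / (wild type − deletion control). We will report the mean and its confidence interval across independent cultures. The reference variants will serve as ordinary plate controls.

The cutoff will be 0.5, provided this lies outside wild-type variation. A residue will be called important when its mutant's interval falls wholly below the cutoff and receptor abundance is normal. Mutants with intervals wholly above it will be reported as having no substantial defect under these conditions. Those with intervals crossing it will remain unresolved, and poorly expressed variants will be listed separately.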